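Subtract a wild-type photosystem's absorption spectrum from a mutant's, and you might hastily announce that the mutation removed a built-in pigment. Yet loose carotenoid can follow these light-harvesting complexes through repeated purification, in unequal amounts, and create that difference by itself.

Likewise, vesicles spun from flavivirus-infected cultures arrive mixed with virus particles, so RNA that was never inside a vesicle is listed among their contents. In both cases, travelling together is read as incorporation.

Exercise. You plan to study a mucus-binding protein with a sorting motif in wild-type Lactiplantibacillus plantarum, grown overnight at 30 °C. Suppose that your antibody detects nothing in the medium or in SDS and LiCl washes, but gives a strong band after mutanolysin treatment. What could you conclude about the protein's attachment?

Solution. The evidence is again joint recovery, which sweeps in hangers-on. The wall replaces the photosystem or vesicle, and trapped protein replaces the pigment or virus, so covalent attachment may be overcalled. Those contaminants can be stripped away, but these washes disrupt only some non-covalent interactions.

Conclude only that the protein is tightly wall-associated. In enterococci, this whole pattern can occur without any sortase, which is reason to check your species. Fractionate a sorting-motif mutant beside the wild type, at equal cell equivalents. Movement into the medium or washes would support motif-dependent anchoring, even with much protein left in the digest. To demonstrate the bond itself, identify the peptidoglycan-linked peptide by mass spectrometry.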